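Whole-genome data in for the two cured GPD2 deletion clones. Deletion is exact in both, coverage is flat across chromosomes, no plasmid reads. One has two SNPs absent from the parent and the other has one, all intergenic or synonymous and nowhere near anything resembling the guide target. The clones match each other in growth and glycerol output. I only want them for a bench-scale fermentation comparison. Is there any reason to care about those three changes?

No, go ahead with both clones. One or two SNPs is ordinary background from transformation and culturing, and nothing about these suggests off-target cutting. Intergenic and synonymous changes can occasionally matter, but your clones carry different sets of changes and behave alike, which is good evidence that the phenotype comes from the deletion. There's no need to repair them or backcross.

Run both alongside the parent, ideally with three separate starter cultures each at the same starting OD, and keep the results separate by clone so their agreement is visible. Record the SNPs in the strain notes and freeze stocks now, so every run starts from the material you sequenced.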